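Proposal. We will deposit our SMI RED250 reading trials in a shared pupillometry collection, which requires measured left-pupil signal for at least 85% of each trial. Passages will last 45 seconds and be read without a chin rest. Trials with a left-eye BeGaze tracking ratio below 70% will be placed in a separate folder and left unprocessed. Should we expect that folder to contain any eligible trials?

Review. This uses a vendor's score in place of measured coverage, which is risky when the score gives credit for some empty stretches. SMI's ratio takes nothing off for blink-labelled time, and its detector apparently lets a blink run indefinitely. Long dropouts can thus be credited as tracked, and a high ratio can't establish that a trial is eligible.

That may well happen in these recordings, but the paragraph asks only about low scorers, and the error runs in one direction. Uncovering hidden gaps can only reduce their coverage. A trial rated below 70% for the left eye would move further from the required 85%, so recounting could not change the decision.

Expect no eligible trials in that folder, and leave it unprocessed as proposed.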